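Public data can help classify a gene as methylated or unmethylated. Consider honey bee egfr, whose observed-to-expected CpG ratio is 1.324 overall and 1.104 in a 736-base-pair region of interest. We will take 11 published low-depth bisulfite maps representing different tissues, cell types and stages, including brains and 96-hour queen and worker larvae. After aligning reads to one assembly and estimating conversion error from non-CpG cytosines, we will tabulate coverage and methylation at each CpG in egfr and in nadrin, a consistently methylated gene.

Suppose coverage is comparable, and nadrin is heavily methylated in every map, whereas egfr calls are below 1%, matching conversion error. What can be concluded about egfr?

Methylated cytosines tend to mutate to thymine over evolutionary time, so honey bee genes methylated in the germline are usually depleted of CpG. Ratios of 1.324 and 1.104 show no such depletion and predict an unmethylated gene. The bisulfite maps test that prediction directly, provided the processing has not erased or hidden a real signal.

Besides converting unmethylated cytosine, harsh bisulfite treatment can deaminate some methylcytosine, making it read as unmethylated. This usually affects a few percent of methylated sites, whereas it would have to affect nearly all of them to explain the egfr result. Heavy methylation of nadrin in the same libraries excludes that.

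Bisulfite, heat and alkali also break DNA, and subsequent amplification recovers fragments unevenly. However, breakage falls preferentially on unmethylated, cytosine-rich fragments, and amplification tends to disfavour their AT-rich products. Both effects generally inflate apparent methylation. Comparable coverage of the two genes further argues against substantial loss of egfr during preparation or alignment.

Low depth limits what can be said about one cytosine in one sample, and whole tissues can dilute a rare cell type. Gene-level classification, however, pools many CpGs, here across 11 maps. Typical bee gene methylation involves clusters of heavily methylated exonic sites, which would recur in the per-site tables as they do for nadrin. Calls that merely match conversion error provide no evidence of such sites.

The supported conclusion is that egfr belongs to the unmethylated class of honey bee genes, with no detectable CpG methylation in the sampled tissues and stages, including the covered sites of the 736-base-pair region. The residual calls are best read as conversion error. Methylation in a rare cell population or unsampled stage is not formally excluded, but nothing here suggests it, and the data do not support differential egfr methylation between 96-hour queen and worker larvae.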